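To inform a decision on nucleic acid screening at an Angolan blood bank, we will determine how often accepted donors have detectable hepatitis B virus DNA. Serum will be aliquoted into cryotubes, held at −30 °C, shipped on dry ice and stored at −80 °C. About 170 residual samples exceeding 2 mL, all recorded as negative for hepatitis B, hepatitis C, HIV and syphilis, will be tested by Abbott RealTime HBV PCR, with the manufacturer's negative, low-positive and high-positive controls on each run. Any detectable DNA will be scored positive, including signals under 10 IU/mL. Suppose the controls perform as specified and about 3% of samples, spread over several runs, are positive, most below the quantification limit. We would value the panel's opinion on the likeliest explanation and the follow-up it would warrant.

The likeliest explanation is occult hepatitis B infection, with perhaps an occasional window-period donation. About five positives in 170 gives a rough 95% interval of 1–7%, which is plausible in a highly endemic country, and very low DNA levels are typical of occult infection.

Carryover is unlikely to explain this. Screen-negative donors provide few strong sources, the negative controls are clean, and the positives span several runs.

Follow up with repeat PCR, anti-HBc, anti-HBs and a sensitive HBsAg assay, expecting intermittent detection at these levels. Recall and defer positive donors, and trace recipients. The finding would support costing nucleic acid screening of individual donations, since pooling would miss many.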